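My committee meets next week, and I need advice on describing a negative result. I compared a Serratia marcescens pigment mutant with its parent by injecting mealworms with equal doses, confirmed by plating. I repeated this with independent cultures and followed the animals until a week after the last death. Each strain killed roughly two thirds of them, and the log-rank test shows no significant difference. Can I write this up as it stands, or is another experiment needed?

You can write it up. The case that calls for another experiment is one in which the parent kills all the animals. A somewhat impaired mutant may then still overrun the host, so matching curves say little until you have tried a dose that spares a few.

Your parent strain left about a third of the mealworms alive long after deaths ended. Host defenses were therefore already deciding some of the outcomes, and a less capable mutant had the opportunity to leave more survivors. Further dilution would probably just give you fewer deaths to compare.

Show the survival curves with each mutant group beside its concurrent parent group. Give the plated doses, animal numbers, log-rank result, timing of deaths and final proportions alive. Include a confidence interval for the difference in survival, since any finite sample can miss a small effect. A suitable sentence is, "We detected no effect of the mutation on mealworm survival at the injected dose." Keep the claim to injection, because feeding presents barriers that your needle bypassed.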